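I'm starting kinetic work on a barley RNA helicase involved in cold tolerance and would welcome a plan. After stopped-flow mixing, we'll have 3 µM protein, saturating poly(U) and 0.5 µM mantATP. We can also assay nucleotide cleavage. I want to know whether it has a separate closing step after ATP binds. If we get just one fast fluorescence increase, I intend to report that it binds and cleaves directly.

Plan for a second fluorescent analog, since a single increase would not exclude another step. With the DNA helicase PcrA, deac-aminoATP reveals a slow rise that isn't evident with mantATP. That contrast is thinly documented, and whether RNA helicases behave similarly needs checking. Product loss could hide the rise, or the dyes could report different events.

Begin by confirming cleavage. Next, mix your protein-RNA complex with varying large excesses of mantADP and fit kobs = kon[mantADP] + koff. Cross-check koff by displacement with plain ADP. Calculate Kd = koff/kon in µM, and your retained fraction is about 3/(3 + Kd).

If much escapes, pick a hydrolyzable analog with a tighter-binding diphosphate, measuring that affinity too. If nearly everything stays, try another dye anyway, as mant may be insensitive.

Should a slow phase emerge, check that its rate is independent of protein concentration. Put it before cleavage only if it remains with the same dye on ATPγS, with negligible hydrolysis verified. Should none emerge, report that these labels detected no additional step and leave direct cleavage unclaimed.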